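Unchanged staining, a histologist would ordinarily suppose, means an unchanged enzyme. In progranulin-related dementia, however, an immature form of glucocerebrosidase piles up as the mature form disappears. An antibody recognising both can miss a deficit that a more selective antibody exposes.

Likewise, two enzyme treatments can leave similar totals of stored lipid in the kidneys of mice with Fabry disease. Some forms of the lipid resist treatment, for reasons still unknown, and including them compresses any difference. Both disappointing readings are sums that need taking apart.

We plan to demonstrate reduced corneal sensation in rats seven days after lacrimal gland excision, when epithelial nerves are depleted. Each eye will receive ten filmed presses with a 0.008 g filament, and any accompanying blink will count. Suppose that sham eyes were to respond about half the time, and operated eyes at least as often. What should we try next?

"Any accompanying blink" is a sum as well, and a loss in one of its terms can be made good by another. Pressure blinks stand where the mature enzyme and responsive lipid stood, with release blinks supplying the remainder. An inert remainder would only shrink the relative deficit. In this model, though evidence is sparse, release blinking can rise enough at one week to turn a reduced pressure response into apparent hypersensitivity.

No new reagent or instrument is needed, so rescore the videos before changing the force. With eye identity masked, count closures beginning between contact and lift-off, including those that dislodge the tip. Separately count new closures immediately afterwards, initially allowing half a second. Three pressure responses and four release-only responses in ten would mean 30% sensitivity despite a 70% combined score. Report all three percentages, and judge sensitivity against sham by the pressure score.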